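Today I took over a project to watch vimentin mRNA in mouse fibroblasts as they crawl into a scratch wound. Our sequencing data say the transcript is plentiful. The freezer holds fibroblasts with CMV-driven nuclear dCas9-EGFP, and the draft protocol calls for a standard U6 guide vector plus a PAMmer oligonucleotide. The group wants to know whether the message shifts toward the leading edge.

Before thinking about the leading edge, I need to ask how much of my dCas9 will carry a guide. With one U6 cassette against CMV, it may be very little. The empty protein would sit in nucleoli or leak out as haze, however plentiful the message, and I could end up mapping that haze.

I will therefore repeat the entire cassette six times, giving each copy its own U6 promoter, vimentin spacer, scaffold and terminator. Gibson assembly with unique linkers will join them, a recombination-deficient strain will help preserve them, and mCherry will mark transfected cells.

I also want less protein, so I will make a Tet-On line. I will try 1 µg/mL doxycycline 12 hours before delivering plasmid and PAMmer, then image a day later.

Support for this comes mostly from human U2OS cells, so I cannot assume six is right for mouse fibroblasts. I will compare background-subtracted cytoplasmic-to-nuclear ratios for one, three and six copies, each against its own non-targeting control. The scratches can wait until smFISH agrees with my signal.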